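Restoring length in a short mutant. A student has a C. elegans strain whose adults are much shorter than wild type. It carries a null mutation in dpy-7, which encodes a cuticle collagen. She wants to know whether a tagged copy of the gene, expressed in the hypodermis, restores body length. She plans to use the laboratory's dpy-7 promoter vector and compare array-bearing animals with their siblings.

Promoter choice needs special care when the missing product is a Smad. For those signaling proteins, rol-6 and dpy-7 promoters can give no length rescue despite being active in hypodermis, possibly because they cycle with the molts. One then starts with elt-3 and tests failed constructs alongside pharyngeal expression before excluding the tissue. That preference rests on mixed evidence and should be checked in one's own strain.

Here the missing product is itself a cuticle collagen, which is normally made in pulses before each molt. The chosen promoter supplies it in the right cells on its natural schedule, so the student should proceed as planned.

She establishes several lines, with the untagged gene as a positive control, and picks carriers as fluorescent larvae to avoid selecting by size. She measures synchronized animals once all are laying and calculates percentage gain for each line as 100 × (transgenic mean / sibling mean − 1). Similar gains from tagged and untagged copies indicate that the tagged collagen supports normal length.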